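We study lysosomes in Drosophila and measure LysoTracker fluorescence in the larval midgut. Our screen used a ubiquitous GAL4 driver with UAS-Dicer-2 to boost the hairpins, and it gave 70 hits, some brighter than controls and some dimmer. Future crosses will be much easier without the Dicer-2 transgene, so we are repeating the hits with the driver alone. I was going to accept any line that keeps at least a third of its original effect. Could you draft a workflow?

Change the acceptance rule first. It treats the boosted flies as an amplified version of ordinary ones, so a strong opposite effect would be filed as a failure. In worms, many hits weaken when RNAi enhancement is removed, but a few reverse. Partial and severe depletion may have opposite outcomes, or enhancement may extend silencing to tissues, such as neurons, where the gene has an opposing role. The worm evidence is limited and neither explanation is established, so use your retest to learn whether flies do this too.

1. Raise crosses with and without Dicer-2 together, and dissect larvae at the same developmental stage. Test in both directions and keep every discordant line.
2. Give each background its own control without a targeting hairpin. Include a knockdown that you know lowers staining in both.
3. Compute effect = log2(hairpin signal / that background's control signal). Plot driver-only effects against Dicer-2 effects, drawing the identity line and both zero axes. Examine the opposite-sign quadrants even if the correlation is high.
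4. Sort the lines into retained, weakened, unresolved and reversed. Reserve the last group for lines whose two confidence intervals sit on opposite sides of zero, and confirm these with fresh crosses.
5. Review their images for delayed development, small larvae or damaged midguts, any of which could alter staining indirectly.
6. Weaken the knockdown while keeping Dicer-2. Rearing at a lower temperature reduces GAL4-driven expression, but needs its own controls and a transcript measurement. If the driver-only direction appears, depth is the likely cause. If it does not, compare gut-specific with neuronal drivers. Batch differences and Dicer-2 overexpression itself also remain possible causes.
7. Examine a mutant allele or tissue-specific rescue before saying that a reversed gene promotes or restrains the signal.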